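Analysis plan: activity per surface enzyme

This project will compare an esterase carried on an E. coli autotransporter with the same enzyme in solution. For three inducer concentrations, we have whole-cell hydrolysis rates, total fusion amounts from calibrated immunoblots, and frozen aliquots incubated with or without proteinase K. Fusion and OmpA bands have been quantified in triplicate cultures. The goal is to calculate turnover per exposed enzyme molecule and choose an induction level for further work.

The number of exposed molecules is the denominator of our result, so it will be established first. We will not equate it with the amount digested. Overexpression can make the outer membrane leaky enough for roughly half of an internal protein to disappear while OmpA looks nearly untouched.

**Primary check.** The frozen aliquots will be probed for soluble periplasmic SurA at every inducer concentration. Treated-to-mock ratios will be calculated for the fusion (F) and SurA (S).

**Decision rule.** Where F and S agree within replicate variation, we will record "exposure not demonstrated" and calculate no turnover. Where F is clearly smaller, we will seek confirmation by immunofluorescence without permeabilization, including surface and periplasmic reference strains.

**Estimation.** For confirmed conditions, exposed enzyme will be approximated as total fusion × (1 − F/S). This correction has not been validated and presumes that internal fusion is lost as readily as SurA. Any derived turnover will be labeled provisional, especially if substrate can reach internal enzyme.

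**Contingency.** Conditions with low S will be described qualitatively and repeated with digestion on ice for 60 minutes.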